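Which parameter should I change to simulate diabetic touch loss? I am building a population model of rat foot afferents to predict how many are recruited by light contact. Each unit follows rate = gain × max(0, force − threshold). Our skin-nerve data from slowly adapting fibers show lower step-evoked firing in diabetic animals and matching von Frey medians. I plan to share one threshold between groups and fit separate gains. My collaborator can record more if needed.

The usual shortcut is to fix threshold at the filament median and let gain absorb the difference, but that median is too coarse to justify a shared parameter. Filaments round thresholds upward across gaps that are often about twofold, so quite different populations can tie. In your equation, recruitment depends entirely on threshold. Sharing it guarantees a prediction of normal recruitment, whatever diabetes really does.

Get continuous thresholds before fitting.

1. Have your collaborator position a feedback-controlled probe at each field's most sensitive point and ramp from 0 to 100 mN over 10 seconds. Pilots should set the final range, with slower loading if spikes begin almost instantly. Both groups then need the same tip and rate.
2. Extract the measured force at the first evoked spike. For a linear rise from zero, it is roughly loading rate × (latency − conduction delay). Represent silent fibers as having thresholds beyond the maximum, since deleting them inflates recruitment.
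3. Record separate 10-second steps spanning about 2 to 150 mN in those fibers.
4. Calculate a threshold ratio and confidence interval per fiber class. Share the parameter only if the interval excludes shifts that would materially change your prediction. Otherwise, use each group's own distribution.
5. Fit gain from step firing against force minus individual threshold. If the groups collapse onto one curve, threshold may explain the deficit. If slopes differ, use separate gains.
6. Compare predicted recruitment with the observed fraction responding to the smallest steps, which should drop if thresholds rose.

Do not mix filament and ramp values in a distribution, as their contact areas and loading speeds differ. Be cautious about extending this to rapidly adapting units, which slow ramps may fail to excite. The sensitivity advantage also rests on indirect evidence, and paired measurements would check it.

Until new data arrive, use each fiber's lowest effective step as a crude guide, and present both threshold-shift and gain-change simulations as possibilities.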